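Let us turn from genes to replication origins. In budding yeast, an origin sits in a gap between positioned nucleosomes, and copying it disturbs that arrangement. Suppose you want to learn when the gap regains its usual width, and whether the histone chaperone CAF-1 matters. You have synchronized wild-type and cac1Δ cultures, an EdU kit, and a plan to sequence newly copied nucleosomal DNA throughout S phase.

Giving both cultures the same EdU sounds fair. Yet 50 μM, which wild type tolerates, can trip the mutant's checkpoint and derail replication. Waiting longer leaves that stress in place.

So mark the DNA by weight, in both strains. Grow them on heavy glucose and heavy nitrogen, switch to light medium during G1 arrest, and release without EdU. After MNase digestion, a caesium chloride gradient separates copied, heavy-light fragments from uncopied, heavy-heavy ones. Sequence both and compare gap widths. You sacrifice some enrichment and the earliest minutes, but DNA chemistry stays unchanged.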